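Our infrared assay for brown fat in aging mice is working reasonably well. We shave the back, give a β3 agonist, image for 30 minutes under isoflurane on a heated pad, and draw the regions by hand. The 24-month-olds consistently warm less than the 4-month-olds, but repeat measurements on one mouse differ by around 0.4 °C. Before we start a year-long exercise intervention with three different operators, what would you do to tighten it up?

I would tighten thermal control first, since small differences in pad temperature and anesthetic depth can easily produce 0.4 °C. Hold the pad at a fixed surface temperature near 37 °C, because rectal feedback will turn it down as the mouse warms. Log core temperature, exclude drafts, and inject only after five minutes of stable baseline. Isoflurane suppresses brown fat thermogenesis, so standardize induction time and use the lowest reliable level, usually 1 to 1.5%.

Shave two days ahead, fix the camera's distance, angle and emissivity (0.98), and let it warm up for 30 minutes. Replace hand drawing with a script that averages the hottest 10% of pixels in a fixed interscapular box. Subtract a lumbar reference and report the mean change from baseline at 20 to 30 minutes. Try this on your existing images first, as it will show how much of the scatter comes from analysis.

Then have all three operators measure the same six to eight mice, including old ones, a week apart in rotated order. If repeatability is still poor, implanted interscapular transponders are a good fallback.

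During the study, balance blinded operators across groups, keep the time of day constant, and image 48 hours after the last exercise. Record pigmented skin patches too, since repeated shaving brings uneven regrowth that can shift readings.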